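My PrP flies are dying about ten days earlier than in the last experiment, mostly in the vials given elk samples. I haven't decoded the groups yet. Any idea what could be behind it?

My first bet is something other than prions in those vials, most likely microbes or toxic material carried in with the elk samples. A real prion effect is possible, but a shift between experiments is weak evidence for it. Stay blinded for now, and have someone uninvolved compare the groups using the key.

The most useful comparison is with flies given negative elk material. If those also die early, suspect the samples, especially if they were more decomposed or more concentrated than the others. Look for slimy, sour or mouldy food and poor pupation, and compare the preparation records. The fix is fresh, clarified homogenate at matched concentrations, with transfers to new food every two days.

Next I'd suspect handling, particularly if the elk vials were set up together or share a tray. A shelf a couple of degrees warmer can take ten days off lifespan, and wet food, crowding or a different sex ratio can also shorten it. Earlier deaths in your buffer controls would point this way, or to a change in the stock or cross. Put a temperature logger beside the vials, check the food batch, and rotate all trays from now on.

Prion toxicity becomes the best explanation if only PrP flies given positive elk samples die early, while non-PrP flies given the same material survive normally. You would expect climbing to decline first and deaths to build gradually across replicate vials. Sudden losses in a few vials suggest contamination or bad food.

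Today, plot survival by coded vial and write down your exclusion rules before anyone decodes. Keep scoring deaths daily, recording stuck or escaped flies separately. Freeze some age-matched live flies from every group for RT-QuIC on heads, because you may have none left at the planned time point. If the samples were blood or very dilute brain, go by climbing and survival against your controls, since these can worsen without detectable seeding in the heads.

If you lack those controls, repeat on a small scale with positive elk, negative elk and buffer in both genotypes, adding a tenfold dilution and randomising vial positions.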